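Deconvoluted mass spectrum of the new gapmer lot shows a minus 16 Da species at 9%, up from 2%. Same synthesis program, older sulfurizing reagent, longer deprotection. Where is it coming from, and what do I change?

It is almost certainly one phosphodiester in place of a phosphorothioate, and my first suspect is the older sulfurizing reagent.

1. Weak reagent leaves phosphite unsulfurized, which ends up as phosphodiester. Make fresh solution in dry solvent, such as 0.05 M DDTT with 3 to 5 minutes of contact, and check delivery. If you use PADS, age it for about a day first.
2. Longer deprotection can strip sulfur, especially in hot ammonia with trace metals. Return to the original time and temperature, using fresh ammonia.
3. Oxidation during electrospray can inflate the peak. Run the old lot alongside, and if it still reads 2%, the increase is real.

The quickest way to separate the first two is to split any retained support and deprotect it for the old and new times. If both give 9%, the fault is in synthesis, while a drop with the shorter time implicates deprotection. With no support left, make a 1 µmol batch with each reagent and split both the same way.

If fresh reagent and the original deprotection don't restore 2%, check for iodine oxidizer leaking into the lines, peroxides in THF capping reagents, and capping running before sulfurization.

Anion exchange can trim the impurity, which elutes slightly early, but it costs yield, so a small lot is usually easier to remake.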